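How much of a fixed specimen is the fixative's work? I've been reading that formaldehyde, at the strength used on cells, can clump purified proteins within minutes. Their apparent size rises, although most of the chemical links still look reasonable.

In sea urchin embryos, ordinary fixation destroys fine cellular threads carrying a signalling protein. The right tissue still stains, but the protein's reach is underestimated. Both preparations pass a plausibility test while misreporting dimensions.

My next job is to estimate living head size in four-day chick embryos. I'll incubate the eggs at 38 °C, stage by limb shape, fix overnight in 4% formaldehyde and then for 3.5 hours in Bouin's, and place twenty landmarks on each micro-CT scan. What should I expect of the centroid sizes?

I too would see only the treated object. Recognisable anatomy would be my equivalent of plausible links or convincing staining, and could conceal a consistent error. Those examples can't give me its direction, but mouse embryos suggest that I'll underestimate size.

At day 10.5, their heads can contract by 26–27% linearly in Bouin's, where I'd have guessed 10–20%, making fresh size roughly the fixed value over 0.735. Formaldehyde–glutaraldehyde takes only 2–8%, without guaranteeing shape in air. Reports conflict even for mice, so for chicks this is just a suspicion. I'll try both fixatives, photograph each head submerged while fresh, after fixing and after scanning, and work out my own divisors and shape changes.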